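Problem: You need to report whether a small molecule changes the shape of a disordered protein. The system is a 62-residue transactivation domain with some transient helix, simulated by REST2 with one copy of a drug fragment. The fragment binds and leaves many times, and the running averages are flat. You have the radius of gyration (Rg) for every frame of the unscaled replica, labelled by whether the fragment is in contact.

Subtracting the unbound mean from the bound mean could show compaction that does not exist. Unbound frames can be roughly 1 Å more expanded than the ligand-free protein despite passing convergence checks, enough to explain the whole gap. Evidence for this is limited, so measure the offset in your own system.

Fix: Simulate the domain alone (apo), matching the force field, box, temperature ladder and length. Count frames as bound when protein and ligand heavy atoms come within about 6 Å. Report Rg(bound) − Rg(apo), with blocking errors added in quadrature. Also report Rg(unbound) − Rg(apo). If this rivals the bound–unbound gap, that gap is not evidence of compaction.

If mean size is unchanged: Compact helical states may still have gained population. Calculate Sα, a smooth count of helical six-residue windows, and plot −RT ln P(Rg, Sα) for the apo and bound ensembles. Compare their populations at low Rg and high Sα, varying both cutoffs.

If you cannot run apo: Describe how bound and unbound frames differ, and leave the fragment's effect undetermined.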